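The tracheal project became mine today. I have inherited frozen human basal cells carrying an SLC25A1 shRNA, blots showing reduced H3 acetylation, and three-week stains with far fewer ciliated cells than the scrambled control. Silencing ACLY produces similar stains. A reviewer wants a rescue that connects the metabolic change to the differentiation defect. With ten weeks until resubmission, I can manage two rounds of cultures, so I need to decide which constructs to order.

Most people would reach for ACSS2 and acetate. But matching knockdowns only point to the citrate route, and say nothing about whether another source can stand in. In this cell type the bypass tends to deepen the ciliation defect, despite ACSS2 increasing bulk acetyl-CoA.

My priority is therefore an SLC13A5 construct, without which little citrate will enter. I'll run vector and transporter, each with and without citrate, and measure citrate inside the cells. Getting some of the cilia back is a realistic goal. I also need shRNA-resistant SLC25A1 and its inactive R282H version, expressed equally, to test whether transport is what counts.

I'll judge success by FOXJ1 promoter opening and H3K27 acetylation on day 2 at the interface, then by FOXJ1 transcript and ciliated area in week three. A goblet stain will show whether differentiation has stalled generally.

Round two can test ACSS2 and acetate, singly and together, after I check the medium's own acetate. Distinct pools are just an inference, so scrambled cells get those treatments too. If they also suffer, I must suspect the bypass itself.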